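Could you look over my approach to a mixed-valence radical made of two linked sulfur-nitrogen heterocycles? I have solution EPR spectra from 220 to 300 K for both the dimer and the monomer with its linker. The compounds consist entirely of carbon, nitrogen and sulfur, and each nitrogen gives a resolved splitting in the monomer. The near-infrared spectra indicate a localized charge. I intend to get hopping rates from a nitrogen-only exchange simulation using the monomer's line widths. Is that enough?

Yes, it is. Borrowing the monomer's width causes trouble when it conceals unresolved couplings, usually from protons, because hopping averages those and narrows the lines. They then have to be measured by ENDOR and exchanged explicitly. Your compounds contain no hydrogen, and every nitrogen splitting is resolved, so nothing significant is concealed. Fit the monomer's couplings and width at each temperature, fix them in your two-site model, and vary only the dimer's hopping rate. Take your uncertainty from the rates that increase the root-mean-square deviation by 5%.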